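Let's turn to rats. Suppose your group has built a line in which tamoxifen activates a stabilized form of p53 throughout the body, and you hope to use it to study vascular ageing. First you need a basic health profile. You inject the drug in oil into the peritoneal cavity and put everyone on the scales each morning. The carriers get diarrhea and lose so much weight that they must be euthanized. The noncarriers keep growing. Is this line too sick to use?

Every weight curve from an induced animal reflects both its genotype and what you did to induce it. Your noncarriers tell you that a normal rat tolerates the injection. They cannot tell you whether a rat full of stabilized p53 tolerates it. In mice with E3-dead MDM2, tamoxifen in oil can wreck the intestine when given into the abdomen, yet be tolerated under the skin with similar recombination.

So before you abandon the line, move the needle. Get approval to give a few carriers and Cre-positive noncarriers your existing rat dose subcutaneously, keeping the oil and schedule unchanged. Weigh them every day, and look at the gut around days five and ten. Then show me, by allele-specific PCR and p53 staining, that both routes switched the allele equally well. Otherwise I will suspect that your survivors were simply underdosed.

If well-switched carriers stay healthy, you may have a usable line. Will they? We don't know. The evidence comes from a single mouse allele, which is why you start small.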